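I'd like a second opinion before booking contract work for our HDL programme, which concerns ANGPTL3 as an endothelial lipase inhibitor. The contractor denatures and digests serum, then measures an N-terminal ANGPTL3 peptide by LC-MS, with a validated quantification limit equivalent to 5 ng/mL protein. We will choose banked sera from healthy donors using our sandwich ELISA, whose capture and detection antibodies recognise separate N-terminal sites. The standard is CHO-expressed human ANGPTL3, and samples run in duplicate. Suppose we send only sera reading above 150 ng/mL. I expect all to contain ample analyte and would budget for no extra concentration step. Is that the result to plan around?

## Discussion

The selection threshold is thirty times the contractor's quantification limit, so the plan fails only if the ELISA overstates the amount of that peptide enormously.

Cleavage is the first candidate, since ANGPTL3 circulates both intact and cut between its coiled-coil and fibrinogen-like domains. Your two antibodies and the LC-MS peptide all report on the N-terminal part, however, so both methods should count both forms. Expressing fragments as full-length equivalents changes the mass figure by only a small factor.

Next I would consider whether the standard behaves like the serum protein. ANGPTL3 forms oligomers and associates with ANGPTL8, and CHO glycosylation may differ from that of human liver. These could shift antibody response, perhaps severalfold, but masking in serum would make the ELISA read low, which is harmless here. I see no specific reason for a thirtyfold error in the other direction. Denaturation and digestion should release the peptide from complexes, and a validated serum limit should already allow for recovery and ion suppression.

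Heterophilic antibodies could inflate an occasional sandwich result, and duplicates would not reveal that. But healthy donors commonly have ANGPTL3 in the tens to hundreds of nanograms per millilitre, so even a falsely high sample would probably contain well over 5 ng/mL. You are selecting ordinary concentrations, which gives little reason to expect enrichment for artefacts. Storage might affect lipase inhibition, but a peptide measurement does not need active protein.

Yes, I would plan around all the selected sera being quantifiable, and I am fairly confident of that even if the two methods disagree on absolute values. Book the work as proposed, with no extra concentration step.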